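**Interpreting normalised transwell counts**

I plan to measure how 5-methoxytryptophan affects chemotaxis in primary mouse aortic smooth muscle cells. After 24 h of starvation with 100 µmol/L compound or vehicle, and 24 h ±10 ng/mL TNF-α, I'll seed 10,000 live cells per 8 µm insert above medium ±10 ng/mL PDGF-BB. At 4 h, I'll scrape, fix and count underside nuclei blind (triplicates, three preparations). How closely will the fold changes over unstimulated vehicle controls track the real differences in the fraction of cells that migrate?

The underside count is the number seeded multiplied by the fraction that crosses and remains attached. With equal live input, the seeding number cancels in a fold change unless cells are lost unequally or the assay reaches a limit.

Toxicity from 5-methoxytryptophan, with or without TNF-α, could cause unequal loss. However, cells killed during the 48 hours of pretreatment are excluded by seeding live cells. Mimicking even a 30% inhibition would require roughly 30% of the apparently viable cells to fail within the next four hours. That is unlikely, since this TNF-α dose alone does not ordinarily kill smooth muscle cells, and substantial toxicity should already be evident at harvest. A parallel four-hour attachment and viability well would confirm this.

Capacity also looks ample. A typical 6.5 mm insert has 0.33 cm² of membrane and roughly 30,000 pores for 10,000 cells. If roughly 2–5% cross basally and 10–30% with PDGF-BB, the underside holds 200–500 or 1,000–3,000 nuclei, so neither pores nor available cells run out. Division adds little in four hours after starvation. Counting noise for 200 nuclei is about 7% per insert, although sampling only a few fields would make the control denominator noisier.

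The attractant should last as well. A 600 µL lower chamber contains about 10¹¹ PDGF-BB molecules, against roughly 10⁹ receptors. Diffusion covers about 1–2 mm in four hours, compared with an upper liquid depth of about 3 mm, so the gradient weakens but persists, and does so similarly across treatments.

The fold changes should therefore track the real ratios of migrating fractions closely, with scatter of roughly 10–20% and no major systematic distortion. Normalise within each preparation, and compare compound with vehicle at matched TNF-α and PDGF-BB conditions. Absolute percentage-point differences can be obtained by dividing whole-membrane counts by 10,000.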